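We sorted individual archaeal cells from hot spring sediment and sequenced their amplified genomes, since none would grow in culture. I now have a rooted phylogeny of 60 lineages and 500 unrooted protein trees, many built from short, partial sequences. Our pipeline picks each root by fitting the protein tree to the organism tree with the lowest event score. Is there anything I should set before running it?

Yes. Change the loss/duplication/transfer costs from 1/2/3 to 1/2/5, which improves roots even where genes move frequently. However, partial sequences give error-prone trees, and either tree error or heavy transfer defeats even tuned reconciliation. Begin with minimal ancestor deviation rooting, minimizing the root mean square of 2d(a,i)/d(i,j) − 1 across leaf pairs, with a their ancestor and d path length. Reconcile those trees to count transfers. Accept your pipeline's retuned root only for reasonably supported families with at most roughly 0.05 transfers per leaf. Elsewhere, retain the first root, watching for strongly unequal rates.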